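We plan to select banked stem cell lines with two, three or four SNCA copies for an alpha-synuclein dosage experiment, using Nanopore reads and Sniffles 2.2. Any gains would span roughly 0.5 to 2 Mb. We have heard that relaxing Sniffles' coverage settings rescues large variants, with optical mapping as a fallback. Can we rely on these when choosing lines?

Default calling misses such gains, so a multiplied line could become your control.

1. Do not rely on `--long-del-coverage 1.5 --long-dup-coverage 1.1` for gains. It recovers a filtered PRKN deletion, but SNCA gains remain uncalled, even with NGMLR realignment.
2. Plot depth beyond both ends of the region, because the gains show there. About 1.5 times baseline indicates three copies, and twice baseline four.
3. Confirm rises by optical genome mapping, which does find these gains.
4. Assign lines to dosage groups only when every clear shift is explained.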